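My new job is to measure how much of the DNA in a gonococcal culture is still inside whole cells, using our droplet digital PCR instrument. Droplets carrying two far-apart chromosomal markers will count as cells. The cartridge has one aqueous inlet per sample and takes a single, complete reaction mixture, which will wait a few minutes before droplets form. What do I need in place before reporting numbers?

PCR reagents lyse gonococci, and my own bet is that alkalinity is responsible. That wait could therefore turn cells into apparent free DNA, though a short one might cost little. Adding cells last won't abolish the contact.

With a chip accepting separate additions, I'd load cells, mix and oil in that order. This cartridge rules that out, so I'll run replicate droplet counts on a fresh culture and plate the same suspension. If the double positives fall short of the colony counts, I'll withhold the intact fraction. Plating goes on the schedule first.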